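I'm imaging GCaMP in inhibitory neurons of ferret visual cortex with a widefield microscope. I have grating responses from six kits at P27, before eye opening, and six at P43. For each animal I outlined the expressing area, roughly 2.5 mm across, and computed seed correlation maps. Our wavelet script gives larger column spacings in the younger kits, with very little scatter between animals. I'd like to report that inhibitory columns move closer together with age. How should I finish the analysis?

First find out what spacing your script reports when there are no columns. Fill each kit's outlined region of interest (ROI) with a constant correlation and fit it exactly as you fit the data. A wavelet search always picks a winner. A broadly correlated map becomes a plateau once masked, and its edges can favor long wavelengths. Similar outlines could therefore explain both your larger values and their small scatter.

Then work through these steps.

1. Check whether the script subtracts the mean. That erases a constant map, so substitute a smooth, nonperiodic decay with noise matched to your recordings.
2. Filter broadly, such as 0.05–3.2 mm, since narrow filters can create periodicity. Look for repeating patches and plot correlation against distance. Columns give a dip and rebound, while widespread activity gives a steady decline.
3. Fit real and null maps from the same seed grid, using Morlet wavelets with k = 7, 24 orientations and 0.005 mm steps across a range bracketing the expected spacing. Average the best local wavelengths per kit.
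4. At each age, run a paired test of real against null across the six kits. Report both means and the confidence interval of their difference.
5. Apply the P27 outlines to clearly modular P43 maps and refit. If the spacing survives, those outlines can reveal comparable columns.

Say that columns move closer only if both ages show repeating patches and depart from their nulls. If P27 fails, report that modular spacing could not be established in its evoked activity.

That would not prove modules absent. Their spacing could coincide with the null, widespread responses could hide them, and spontaneous activity might still be modular. To distinguish uniform activation from intermingled cellular responses, compare two-photon correlations for pairs under 100 µm and 300–400 µm apart. High values at both distances indicate widespread coactivation.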